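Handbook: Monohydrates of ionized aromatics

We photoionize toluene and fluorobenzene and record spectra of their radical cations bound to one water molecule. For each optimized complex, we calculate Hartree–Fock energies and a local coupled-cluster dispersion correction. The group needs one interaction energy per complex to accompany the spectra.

These outputs arise from an unrestricted Hartree–Fock (UHF) run whose orbitals are converted to quasi-restricted ones for the HFLD dispersion step, leaving two reference energies.

1. Calculate the counterpoise-corrected E_UHF(complex) − ΣE_UHF(fragments). UHF is usually more accurate for these complexes, whatever MP2 suggests.
2. Add the quasi-restricted dispersion energy, because only this term needs a restricted determinant.
3. Check ⟨S²⟩ for the complex and cation. Only if contamination is strong, roughly 0.2 above 0.75, compare restricted totals too and settle the choice with DLPNO-CCSD(T), since UHF can then be worse.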